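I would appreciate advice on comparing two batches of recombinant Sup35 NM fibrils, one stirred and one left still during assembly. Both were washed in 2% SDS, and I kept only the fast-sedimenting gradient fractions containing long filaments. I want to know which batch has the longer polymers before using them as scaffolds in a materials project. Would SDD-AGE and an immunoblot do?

Yes, go ahead with SDD-AGE. It misleads when samples differ in small or detergent-sensitive oligomers, as exosome cargo can, and those samples need mild glutaraldehyde cross-linking before detergent. Your wash and gradient have selected long SDS-resistant polymers, which are exactly what this gel compares well.

Load equal amounts of NM in SDS sample buffer without boiling, run the batches side by side, transfer, and probe. Compare the position and spread of the smears across replicates. The batch that migrates more slowly contains the larger polymers.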